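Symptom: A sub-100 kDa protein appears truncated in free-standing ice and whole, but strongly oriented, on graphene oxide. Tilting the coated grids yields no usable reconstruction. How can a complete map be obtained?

Search the free-ice data first. The air-water interface probably damages most particles, but an intact minority may supply the missing views.

1. Use the graphene oxide classes to recognise whole molecules.
2. From the full free-ice stack, including rejects, remove the dominant truncated classes. Repeat 2D classification with more classes until no new complete views emerge.
3. Keep even sparse classes showing secondary structure and the vulnerable region. 3D sorting may separate these less cleanly.
4. If their views complement the graphene oxide set, merge, remove duplicates and refine, checking directional resolution and that the region stays clear. If they are scarce, collect more untilted in thin ice.

Such particles may be absent. In that case, screen a few hundred micrographs each of amine, PEG-amine or 0.01% polylysine-treated graphene oxide, and open holes with 4 to 8 mM CHAPSO and 5 to 10 mg/mL protein. A 30 to 35° tilt costs signal but can still work on intact particles. If none works, bind a rigid Fab to add mass and change the orientation.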